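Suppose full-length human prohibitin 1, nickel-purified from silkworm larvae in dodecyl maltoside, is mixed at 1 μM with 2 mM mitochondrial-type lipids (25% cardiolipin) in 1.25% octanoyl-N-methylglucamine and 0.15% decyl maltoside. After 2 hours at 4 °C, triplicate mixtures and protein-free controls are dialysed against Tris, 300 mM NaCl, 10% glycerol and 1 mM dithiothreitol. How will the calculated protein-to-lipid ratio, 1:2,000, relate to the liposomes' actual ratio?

The calculated ratio describes the input, roughly 30 μg/mL protein and nearly 2 mg/mL lipid. It carries over to the liposomes only if both are recovered in them equally.

The detergents determine when the protein loses its protective coat. Octanoyl-N-methylglucamine at 1.25% is about 39 mM, below its own critical micelle concentration, but it forms mixed micelles with the roughly 3 mM decyl maltoside and lipid. It dialyses quickly, whereas the maltosides, especially dodecyl maltoside from purification, linger. Bilayers should therefore form while some detergent still protects the protein, which favours incorporation. Prohibitin can self-associate, but its hydrophobic amino terminus, the abundant cardiolipin and the large lipid excess all favour membrane binding. Half would have to remain free or aggregate to shift the ratio to 1:4,000. Some loss is likely, but wholesale failure is not.

The tubes and dialysis membrane also adsorb material. Losing a few micrograms of protein from a millilitre would cost roughly 10%, and more in a smaller sample, although excess lipid should partly coat those surfaces. Protein-free controls cannot reveal this loss.

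Among the buffer components, dithiothreitol can react with leached nickel and precipitate some protein, but trace carryover should matter little. Salt weakens electrostatic attraction to cardiolipin without preventing hydrophobic anchoring. Glycerol may change the sample volume osmotically, but that changes both concentrations equally.

The 1:2,000 figure should thus be a reasonable nominal average, with the actual liposomes probably somewhat poorer in protein, as a rough estimate within about twofold. It corresponds to roughly 40 monomers per 100 nm unilamellar vesicle, distributed unevenly if they oligomerise. Where the exact ratio matters, the liposomes should be floated through a density gradient and assayed for protein and phospholipid, allowing for cardiolipin's two phosphates. Assaying the whole dialysed sample would also count unincorporated protein.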